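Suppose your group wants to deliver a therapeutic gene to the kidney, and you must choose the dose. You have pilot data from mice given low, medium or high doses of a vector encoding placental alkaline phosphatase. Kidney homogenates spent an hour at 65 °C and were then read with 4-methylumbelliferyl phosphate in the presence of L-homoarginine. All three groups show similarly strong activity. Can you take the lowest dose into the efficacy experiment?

First ask what a dose of zero would give you. The mouse's own renal phosphatase activity can withstand both heating and homoarginine, so your apparent plateau may contain no reporter at all. Put kidneys from several vehicle-only animals through the same assay, and subtract their mean from each dose group. Then stain sections or measure reporter transcript. You may base a dose on these numbers only where an excess over vehicle has that independent support. Otherwise, treat the signal as likely background, or you risk choosing a dose that expresses nothing.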